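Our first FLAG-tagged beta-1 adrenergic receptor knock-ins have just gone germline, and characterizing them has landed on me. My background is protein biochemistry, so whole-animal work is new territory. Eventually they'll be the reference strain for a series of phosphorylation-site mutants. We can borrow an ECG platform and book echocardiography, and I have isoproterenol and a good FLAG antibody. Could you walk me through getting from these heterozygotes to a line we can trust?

I'd breed homozygotes and wild-type littermates, then show that the tag leaves receptor abundance, signaling and cardiac responses unchanged. Allow six to nine months.

- Verify the allele by sequencing the whole coding region and both junctions, using primers outside the homology arms, and check for extra donor copies. Backcross at least twice to the strain you'll use for the mutants.
- Intercross heterozygotes, expecting a quarter homozygotes. Record genotype ratios and weights, since loss of this receptor can cause embryonic death.
- Measure receptor density in ventricular membranes by radioligand binding, typically iodocyanopindolol with CGP 20712A to define the beta-1 fraction. Four to six hearts per genotype is a reasonable start. FLAG can't give you the wild-type comparison, and antibodies against the receptor are unreliable.
- Confirm the tag by immunoprecipitation and blotting, with wild-type heart as the negative control. The receptor is scarce, so straight lysate may show nothing. Solubilize in dodecyl maltoside and don't boil, as it aggregates.
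- Record ECG at baseline and after isoproterenol in eight to ten mice per genotype and sex, aged 10 to 16 weeks. Pilot intraperitoneal doses in wild types from about 1 µg/kg to 1 mg/kg in three- to fivefold steps, because a maximal dose alone hides changes in sensitivity. Then compare genotypes at the lowest reliable dose and about five times that, testing the genotype-by-dose interaction. A deficit only at the low dose suggests reduced sensitivity. Make the drug fresh with ascorbate, protected from light.
- On another day, measure fractional shortening by echo before and after isoproterenol. Finish with cAMP or phospholamban phosphorylation in stimulated and unstimulated hearts.

Anesthesia is the main trap for newcomers. Keep isoflurane around 1 to 1.5%, body temperature at 37°C and baseline heart rate above roughly 450. Practice on wild types, work blind to genotype, and check that your animal protocol covers everything. Telemetry is better if you need true resting rates, while isolated atria give cleaner dose-response curves without reflexes. Include norepinephrine there, since a normal response to a synthetic agonist doesn't guarantee one to the natural ligand.

Decide beforehand what difference you'd accept, such as receptor density within 20% of wild type. Once the line passes, freeze sperm and keep the same protocol for every mutant.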